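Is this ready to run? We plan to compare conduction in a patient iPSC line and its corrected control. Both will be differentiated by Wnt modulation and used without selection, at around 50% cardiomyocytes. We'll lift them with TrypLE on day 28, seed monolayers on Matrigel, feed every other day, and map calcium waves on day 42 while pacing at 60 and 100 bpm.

Best answer: Most people would ask about recovery time, but conduction takes about a week to return and you have allowed two.

I would look further back, at how long the material waits before you prepare it. A holding period can leave cells in a state that survives every later effort to treat them alike. Acinetobacter bacteria from an unshaken starter make much more biofilm than those from a shaken one, even after dilution to equal density, probably because accumulated signals have readied them to attach.

Your starter is four weeks in the differentiation well, and here the effect is harmful. Beyond roughly day 20, unpurified cardiomyocytes tend to settle into badly connected islands when replated. Nobody knows why. You could see slow conduction, missed beats and wave breaks in both lines, burying a real difference or passing for disease.

So change one date before you start. The age at which you lift the cells counts independently of the age at which you map them. Replate both lines on the same day between 12 and 18, once they beat in a coordinated way. Day 15 gives some margin. Leave them on that surface until day 42, which easily meets the 10-day minimum, and keep undissociated wells of the same age for comparison. Before interpreting the patient line, require 1:1 capture and unbroken wavefronts in the corrected sheets at both rates.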